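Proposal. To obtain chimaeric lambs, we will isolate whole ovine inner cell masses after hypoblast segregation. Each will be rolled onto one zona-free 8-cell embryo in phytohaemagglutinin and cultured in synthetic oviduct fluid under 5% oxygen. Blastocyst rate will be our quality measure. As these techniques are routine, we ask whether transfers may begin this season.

Review. The adhesive will fix a layered graft in whichever position it arrives. If the free side is an epithelium, the host may fail to cover it, probably because polarised sheets do not overrun one another.

The hypoblast is that side in some of these pairs. Its mouse counterpart, left outermost, stays where trophectoderm should be, and the blastocysts implant without reaching term. Should sheep behave likewise, a good blastocyst rate could conceal a wasted breeding season.

I recommend a pilot first. Using a validated live hypoblast marker, place the hypoblast against the blastomeres, with the epiblast facing away, as works in mice. Confirm the position after rinsing, and include reversed pairs. Commit ewes once CDX2 staining shows that hypoblast-first pairs have uninterrupted trophectoderm enclosing every donor cell.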